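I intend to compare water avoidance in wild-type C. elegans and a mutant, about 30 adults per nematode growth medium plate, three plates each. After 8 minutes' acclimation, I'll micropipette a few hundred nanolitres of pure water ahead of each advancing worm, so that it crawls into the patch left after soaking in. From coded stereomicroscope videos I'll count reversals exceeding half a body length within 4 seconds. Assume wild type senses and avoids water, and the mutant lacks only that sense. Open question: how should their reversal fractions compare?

The straightforward expectation is that wild type reverses on a much larger fraction of encounters than the mutant. Wild-type worms should detect the water as the nose enters the patch and back away, while mutants should mostly crawl on through it.

Mechanical stimulation could blur that difference, since the mutant still feels touch and would reverse if struck by the pipette or a spreading drop. To erase the difference, though, it would have to trigger reversals in most trials. Here a few hundred nanolitres are placed ahead of the animal and soak in before it arrives. Neither the tip nor the drop hits the worm, and there is no standing droplet for it to push into. Any slight vibration or change in the surface is the same for both strains, so it would add a little to both backgrounds without creating a gap between them. Coded videos and a fixed reversal criterion keep the scoring even.

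The expectation stands: wild type should show a clearly higher reversal fraction, with the mutant near the background rate. That background will not be zero, because worms reverse spontaneously. At roughly one to three reversals a minute, about 5–20% of 4-second windows would contain one by chance. The wild-type value depends on how strong the avoidance is, but its excess over the mutant, compared across the three plates per strain, measures the response to water.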